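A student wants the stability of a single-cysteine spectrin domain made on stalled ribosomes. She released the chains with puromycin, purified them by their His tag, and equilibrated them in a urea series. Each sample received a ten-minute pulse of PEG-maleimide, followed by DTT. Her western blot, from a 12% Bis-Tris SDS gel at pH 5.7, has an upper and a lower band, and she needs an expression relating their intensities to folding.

A hasty analysis would allow for a urea-dependent band shift that these samples have no reason to show. That shift arises in peptidyl-tRNA, which can run faster after intermediate urea despite SDS, and it disappears when RNase A removes the tRNA. Her chains were released and purified before they met urea. She can therefore quantify two level rows as usual, without a digestion series.

The expression follows from how the bands form. Folding buries the cysteine, whereas unfolding exposes it to PEG-maleimide, which slows the protein on the gel. Within the blot's linear range, the labelled fraction is thus f = upper/(upper + lower).

For two states, the unfolded-to-folded ratio is K, so the unfolded share is K/(1 + K). If the unfolding free energy falls linearly with urea, with slope −m, and reaches zero at concentration C, then K = exp[m([urea] − C)/RT]. Adding a folded baseline a and an amplitude b gives f = a + bK/(1 + K).

She should fit this curve, report mC as the stability, and compare it with circular dichroism to check that labelling tracks the equilibrium.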